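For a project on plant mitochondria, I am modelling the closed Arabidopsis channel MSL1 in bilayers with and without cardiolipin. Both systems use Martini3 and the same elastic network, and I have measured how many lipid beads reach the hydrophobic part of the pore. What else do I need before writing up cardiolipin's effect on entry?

A quick write-up could credit cardiolipin with an effect that exists only while the pore is wet. Such models can retain water where atomistic pores lose it, and drying may boost lipid entry while erasing composition differences. That is known only from BK, so inspect MSL1's hydration. If dewetting is plausible, simulate each bilayer both hydrated and dried. Empty the cavity and maintain that with a spherical restraint repelling water alone. Keep other settings identical, including weak backbone restraints, and state cardiolipin's effect for each condition separately.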